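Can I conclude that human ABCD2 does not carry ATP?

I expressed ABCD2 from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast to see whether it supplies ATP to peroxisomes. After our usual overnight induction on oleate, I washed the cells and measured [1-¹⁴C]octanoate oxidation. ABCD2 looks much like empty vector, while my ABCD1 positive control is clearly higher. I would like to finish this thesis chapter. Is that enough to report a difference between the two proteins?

Best answer: This pattern can arise because yeast turn oleate into oleoyl-CoA, a good ABCD2 substrate that apparently competes with ATP. Washing does not cure the problem. ABCD1 prefers longer chains and stays detectable, so your control cannot vouch for the medium.

Repeat the experiment with ethanol-grown cells, which keep enough β-oxidation capacity for the assay. After at least 24 hours in selective 0.5% glucose, grow them overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and required supplements. Leave out all added fatty acids and Tween 80, which is an oleate ester.

Assay as before, divide labelled CO₂ plus acid-soluble products by time and cell number, and compare with empty vector also grown on ethanol. Run a parallel pair with oleate added, where competition predicts a smaller ABCD2 gain.

Competition has only been inferred from intact cells, and octanoate activation also needs CoA. Confirm any positive with a peroxisome-targeted ATeam ATP sensor before writing the chapter.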